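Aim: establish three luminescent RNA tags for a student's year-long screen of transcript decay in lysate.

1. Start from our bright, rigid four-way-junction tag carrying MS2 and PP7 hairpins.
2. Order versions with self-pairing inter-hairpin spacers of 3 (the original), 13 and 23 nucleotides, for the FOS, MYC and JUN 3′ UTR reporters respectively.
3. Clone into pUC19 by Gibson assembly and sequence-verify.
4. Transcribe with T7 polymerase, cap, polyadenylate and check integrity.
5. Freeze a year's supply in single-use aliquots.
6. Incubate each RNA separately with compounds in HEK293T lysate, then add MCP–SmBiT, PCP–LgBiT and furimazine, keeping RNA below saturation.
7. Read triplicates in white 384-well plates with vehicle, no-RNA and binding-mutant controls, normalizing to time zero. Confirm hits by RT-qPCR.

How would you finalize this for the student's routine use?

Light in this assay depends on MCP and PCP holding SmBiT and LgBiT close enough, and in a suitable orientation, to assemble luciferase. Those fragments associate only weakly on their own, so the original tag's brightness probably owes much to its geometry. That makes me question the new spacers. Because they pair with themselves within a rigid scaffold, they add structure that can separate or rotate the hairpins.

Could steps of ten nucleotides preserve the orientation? A turn takes about eleven base pairs, but ten nucleotides pairing with each other make only five. The 13-nucleotide spacer therefore adds roughly half a turn, probably leaving MYC nearly dark. The 23-nucleotide spacer adds almost a full turn, so JUN should partly recover despite the extra distance.

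Unchanged, all three would pass sequencing and integrity checks, and a year's supply would be frozen. MYC wells would then probably read near the no-RNA control from time zero. The student might blame degraded RNA or, after normalization, mistake flat, noisy curves for a stable transcript that no compound affects.

The wells already identify each transcript, so I would order all three reporters with the original three-nucleotide spacer and keep the remaining steps.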